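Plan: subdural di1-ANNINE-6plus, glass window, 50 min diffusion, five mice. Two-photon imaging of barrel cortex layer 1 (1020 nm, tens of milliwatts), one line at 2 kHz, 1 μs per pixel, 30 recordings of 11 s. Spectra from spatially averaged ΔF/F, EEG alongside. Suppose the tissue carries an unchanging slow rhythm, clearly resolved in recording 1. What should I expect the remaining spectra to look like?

If the later spectra wrongly suggested a fading rhythm while the EEG stayed steady, the fault would lie on the optical side, which the EEG cannot check. Working backwards, the obvious candidate is repeated illumination of one line. Thirty recordings amount to 330 s of exposure and 660,000 sweeps, so bleaching deserves an estimate.

Several things make it unlikely to matter here. At 1020 nm, ANNINE dyes are excited at the red edge of their absorption, where voltage sensitivity is high but excitation per molecule is low, and bleaching and photodamage are slight. Tens of milliwatts with a 1 μs dwell is an ordinary exposure for this kind of imaging. Moreover, losing dye reduces ΔF and F together, so normalising each recording to its own baseline preserves the rhythm's amplitude. Even a hypothetical 20% loss of brightness would raise the shot-noise power floor by only 25%. Burying a clearly resolved peak would take a severalfold loss, or enough fading for background light to dominate.

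Continued redistribution of dye after the 50 min diffusion would also escape the EEG. However, this membrane-bound dye redistributes slowly compared with a series containing five and a half minutes of imaging, and the same normalisation removes modest changes in staining. The raw mean fluorescence, already present in the data, would reveal either effect.

The remaining 29 spectra should therefore look much like the first, with the slow peak at the same frequency, within the roughly 0.09 Hz resolution, and at about the same ΔF/F power. Individual 11 s spectra will scatter in peak height and noise floor, but no progressive loss of the peak is expected, and averaging them should give a smoother version of recording 1.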